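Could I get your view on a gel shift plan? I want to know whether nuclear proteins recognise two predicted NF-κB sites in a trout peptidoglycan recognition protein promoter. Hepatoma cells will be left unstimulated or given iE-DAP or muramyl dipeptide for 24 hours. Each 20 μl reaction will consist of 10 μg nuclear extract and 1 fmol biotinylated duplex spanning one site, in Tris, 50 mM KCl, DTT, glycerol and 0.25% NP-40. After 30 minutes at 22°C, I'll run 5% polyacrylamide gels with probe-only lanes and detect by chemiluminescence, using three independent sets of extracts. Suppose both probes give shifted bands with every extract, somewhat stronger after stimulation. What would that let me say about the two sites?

If these gels misled you, the likeliest cause would be the binding mix, which contains no unlabelled carrier DNA. Ten micrograms of nuclear extract holds a vast excess of proteins that bind DNA backbones or ends, and your 1 fmol of probe is essentially the only DNA on offer. Neither 50 mM KCl nor NP-40 will prevent that binding, so I would expect almost any duplex to shift. Binding to biotin itself is a much smaller concern. Probe-only lanes would look fine, and independent extracts would reproduce the artefact.

The increase after stimulation doesn't rescue the interpretation. It could reflect NF-κB, but modest changes in general DNA-binding proteins or extract composition over 24 hours would look the same.

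As planned, you could say only that something in the extracts binds these duplexes, with no evidence that either predicted site is recognised. Add poly(dI-dC), starting at roughly 1 μg per reaction and titrating. Then test whether a 100- to 200-fold excess of unlabelled wild-type duplex removes a band that a site-mutated duplex leaves intact, and whether a labelled mutant probe fails to form it. That would establish site recognition. Naming the protein as NF-κB would also need a supershift or depletion with an antibody that recognises the trout subunit.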